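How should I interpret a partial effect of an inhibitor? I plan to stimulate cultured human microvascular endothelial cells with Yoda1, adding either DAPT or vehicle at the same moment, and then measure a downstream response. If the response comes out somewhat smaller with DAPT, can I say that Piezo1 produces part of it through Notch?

Not from that alone. DAPT also lowers the Yoda1 calcium response, by roughly 30% on limited evidence from static cardiac microvascular cultures.

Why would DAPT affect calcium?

Nobody knows. It might act off target, or γ-secretase might support calcium entry.

Either way, measure calcium with each inhibitor and its vehicle, using your own cells, doses and timing. If it falls, test the ADAM10 inhibitor GI254023X at 5 µM, which suppresses Notch1 cleavage in those cultures without detectably altering calcium. Credit the pathway if this spares your calcium signal and also reduces your response. If only DAPT reduces it, call the result inconclusive.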